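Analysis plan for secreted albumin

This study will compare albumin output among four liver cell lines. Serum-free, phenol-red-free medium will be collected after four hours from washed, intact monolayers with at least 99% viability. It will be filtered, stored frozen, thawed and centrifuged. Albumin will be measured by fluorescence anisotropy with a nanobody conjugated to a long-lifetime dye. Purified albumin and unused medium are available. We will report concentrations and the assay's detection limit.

We will calibrate directly in unused medium, spiking albumin across the range below probe saturation. Nuclease pretreatment matters when freezing and thawing ruptures cells and releases DNA and RNA that can slow the probe. Here, only filtered medium from intact cells is frozen, so it will contain little nucleic acid and needs no digestion. We will subtract parallel readings from an irrelevant nanobody with the same dye and interpolate concentrations from the standards. The detection limit will be 3.3σ/slope, with σ the standard deviation of replicate medium blanks.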